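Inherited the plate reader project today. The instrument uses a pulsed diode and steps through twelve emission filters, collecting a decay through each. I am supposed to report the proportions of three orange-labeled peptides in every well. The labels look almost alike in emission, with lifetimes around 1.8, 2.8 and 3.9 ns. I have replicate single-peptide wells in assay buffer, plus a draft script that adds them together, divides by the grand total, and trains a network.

Each filter collects photons from all three labels, so each trace is a sum of three decays. The spectra mostly set its height, and the lifetimes set how it falls. Dividing by the grand total keeps the pattern of twelve heights, which the network will probably use. With labels this alike, a slight mismatch between real wells and my sums could shift the answer badly or hide a peptide. Testing on more sums would never tell me.

So I need to remove the heights. I'll subtract background, crop from the peaks, and put the references on equal concentration and exposure. I'll mix them first, to keep the fractions honest. Then I'll drop the dim filters, where replicate lifetimes scatter, and divide each surviving trace by its own peak. Real wells get the same filter list and scaling.

Using filters shouldn't change the argument, but support for this approach is slim. I'll pipette known mixtures, including some with one scarce peptide, and run both versions of the script before trusting either.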